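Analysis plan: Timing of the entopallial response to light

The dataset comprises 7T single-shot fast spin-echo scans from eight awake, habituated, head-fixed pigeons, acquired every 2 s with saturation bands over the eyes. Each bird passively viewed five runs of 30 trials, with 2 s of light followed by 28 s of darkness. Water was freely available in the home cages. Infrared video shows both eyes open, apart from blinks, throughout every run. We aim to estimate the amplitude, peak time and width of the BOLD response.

We will average the passive trials as recorded and fit the usual response model. Passive viewing becomes a problem when habituated pigeons close their eyes and doze in the dark, and the remedy then is overnight water restriction with a sip at each light. Here the video shows open eyes throughout, so there is no such loss to prevent. Rescanning with water would only add drinking and reward activity to a visual measurement.

1. We will mask the eyes and then correct for motion, since movements of these large structures can mislead the alignment.
2. We will locate each bird's responsive entopallium using its first run. That run will contribute nothing further, so that voxel selection does not inflate the amplitude.
3. We will extract the mean regional signal from runs two through five and detrend each run, retaining its mean level.
4. We will convert each trial to 100 × (S − B)/B, where S is the signal and B is its value in the 2 s before the light. The 120 trials will then be averaged within each bird.
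5. We will fit that average with the 2 s boxcar convolved with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)], where g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α). Starting values will be α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25. Pilot data will set bounds on the undershoot, which these fits constrain poorly.
6. We will report peak height, time to peak and width at half maximum for each bird, together with their means and spread.

We anticipate a peak of roughly 1% at about 5 s, with a width of 4–6 s. These expectations rest on few birds, and on light paired with water, so a modest departure will not count as failure. We will judge each fit by its residuals and by agreement between runs.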